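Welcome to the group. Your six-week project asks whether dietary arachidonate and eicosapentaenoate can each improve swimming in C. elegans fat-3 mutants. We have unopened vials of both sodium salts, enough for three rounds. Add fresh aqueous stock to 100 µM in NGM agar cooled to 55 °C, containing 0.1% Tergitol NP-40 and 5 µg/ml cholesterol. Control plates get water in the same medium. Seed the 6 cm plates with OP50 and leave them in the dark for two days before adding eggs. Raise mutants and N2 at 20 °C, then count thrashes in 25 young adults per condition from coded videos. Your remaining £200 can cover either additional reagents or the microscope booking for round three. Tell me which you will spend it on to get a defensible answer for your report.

Extra reagents would be worth more than a third round only if the present comparison couldn't answer the question, so I'm looking at what the supplemented plates receive. The salts add 0.1 mM sodium to a medium that typically contains about 50 mM, and its phosphate buffer should absorb any pH change. Tergitol could affect the worms, but it and the cholesterol are in both sets of plates. The stocks are aqueous, so water is the right vehicle control.

Oxidation products could also be confined to the supplemented plates, which makes me consider an antioxidant or replacement lipid. But we have unopened vials, fresh stocks, cooled agar and only two days of standing in the dark. Those are sensible conditions for these fatty acids, and an antioxidant would introduce another treatment. OP50 will take up some of the lipid, but that is part of how a dietary supplement reaches the worm.

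Would I need lipid analysis? Worms can convert arachidonate to eicosapentaenoate through FAT-1, so improvement with both wouldn't prove that each acts directly. You've asked whether feeding each improves swimming, though, and I can answer that without identifying the active molecule. If one failed, I'd report no detectable improvement at this dose.

The mutants also develop slowly, and supplementation may speed them up, so filming everything at a fixed time could confuse maturity with swimming ability. Your protocol already specifies young adults, which matches them by stage. Coded videos protect the counts from my expectations, and N2 shows how complete any recovery is.

What remains is variation between batches of plates and days of recording. Twenty-five worms from one round share those conditions, so they can't substitute for an independent repeat, and we already own enough lipid for that repeat. I'm confident the design is sound as it stands, and I'll spend the £200 on the microscope booking for round three.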